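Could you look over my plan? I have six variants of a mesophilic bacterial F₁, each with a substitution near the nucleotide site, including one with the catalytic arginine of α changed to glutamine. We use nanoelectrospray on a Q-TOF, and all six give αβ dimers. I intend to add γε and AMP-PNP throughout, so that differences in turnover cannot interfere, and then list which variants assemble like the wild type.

Incorporation of the third αβ pair can be upset by changes that dimers tolerate, whichever instrument you use. Either AMP-PNP or that arginine substitution can leave α₂β₂γε as the largest species. Your wild type and a defective variant could therefore look identical.

Start by testing the wild type with ATP, ADP, ATPγS, AMP-PNP and nothing added. Reports from different groups are mixed, so you need this check on your own protein. Use α, β and γε at 3:3:1, with 2 mM nucleotide and 2 mM MgCl₂, for an hour at 4 °C. If ADP gives rings, it solves your turnover problem.

Then test every variant in ATP and in your chosen substitute. Spray gently from ammonium acetate with nucleotide and magnesium retained, accepting broader peaks. Score complete assembly only at M(γε) + 3[M(α) + M(β)], adjusting for tags and lost ε. Score a failure only if wild type in ATP shows rings at identical settings, and follow it up on a sizing column, because the ring may merely be fragile.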